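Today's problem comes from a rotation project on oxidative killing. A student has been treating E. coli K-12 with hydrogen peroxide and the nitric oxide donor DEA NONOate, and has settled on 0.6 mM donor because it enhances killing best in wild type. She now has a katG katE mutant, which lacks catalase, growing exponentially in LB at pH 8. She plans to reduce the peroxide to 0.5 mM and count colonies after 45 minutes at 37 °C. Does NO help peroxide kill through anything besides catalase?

She must lower the donor too, to about 0.06 mM. Her usual dose would probably give a false negative.

Here is why. NO blocks respiration, promoting iron reduction and Fenton damage, and that effect saturates near 0.03 mM donor. Adding more helps in wild type because it inhibits catalase. But excess NO also protects, perhaps by binding iron, though that is unproven. Remove catalase, and the extra NO brings protection that can cancel the sensitization she is seeking.

So have her cross 0, 0.06, 0.15 and 0.6 mM donor with 0, 0.25, 0.5 and 0.75 mM peroxide. For each pair, she divides the surviving fraction by the product of the two single-agent fractions and takes log10. Negative means sensitization, and positive means protection. At 0.5 mM peroxide, expect negative values at low donor doses, fading toward zero at the highest. Only a grid without sensitization supports saying that no detectable target remains.

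These doses rest on one background and medium, so she should check how little donor stops her cultures consuming oxygen.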